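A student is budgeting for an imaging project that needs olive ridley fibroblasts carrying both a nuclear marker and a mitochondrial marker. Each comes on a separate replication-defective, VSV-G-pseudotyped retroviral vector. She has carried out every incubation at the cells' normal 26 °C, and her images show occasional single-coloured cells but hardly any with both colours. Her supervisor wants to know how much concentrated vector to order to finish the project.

**Why would an order based on these images probably be too large?**

It would treat poor delivery as a shortage of vector. Mammalian retroviral vectors perform badly at 26 °C, possibly because their enzymes need more warmth, although that explanation is untested. The infection temperature should be chosen separately from the growth temperature.

**What should she do before ordering?**

At biosafety level 2, she should give cells at 40% confluence equal parts filtered supernatant and complete medium, with 4–8 µg/mL polybrene. After 12–20 hours at 37 °C, she should replace the medium, return them to 26 °C, and score on day three and again on days five to seven. Support across species is limited, so she should include matched wells at 26 and 30 °C, plus vector-free controls, and check that division resumes.

**How does this set the budget?**

With independent delivery at efficiency p, a fraction p² carries both markers. An efficiency near one third gives about one cell in nine, whereas half that efficiency requires four times as many wells. She should budget from the new p.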